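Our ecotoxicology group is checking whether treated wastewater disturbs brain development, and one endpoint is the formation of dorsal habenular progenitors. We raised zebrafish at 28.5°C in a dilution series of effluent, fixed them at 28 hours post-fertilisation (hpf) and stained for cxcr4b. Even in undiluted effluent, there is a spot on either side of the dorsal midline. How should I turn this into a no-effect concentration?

You need later embryos first. Paired spots at 28 hpf are mainly pineal projection neurons, which can remain even if effluent eliminates the habenular progenitors. Normal habenular signal at that age is at most a few left-sided cells.

Repeat the exposure and fix at about 36 hpf, allowing for any developmental delay. Add HuC/D and nuclear stains to fluorescent cxcr4b, outline the pineal in confocal sections, and score each flanking habenula. Essentially all clean-water controls should be positive. Confirm with habenular brn3a at 48 hpf, and base your concentration on those scores.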